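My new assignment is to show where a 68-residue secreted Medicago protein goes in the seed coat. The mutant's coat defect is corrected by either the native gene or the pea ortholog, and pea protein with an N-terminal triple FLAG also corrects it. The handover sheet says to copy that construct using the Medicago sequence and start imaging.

I cannot borrow the pea result. The identical tag could leave our protein correctly delivered and completely inactive, because shared function does not ensure shared tolerance of an insertion. I will try the copy, a shorter tag and another site in parallel, measuring rescue against wild type, mutant and untagged complement before imaging. Since all three might fail, I am keeping the tagged pea line as a declared surrogate. I will check its location against fractionation blots of untagged Medicago protein, with compartment markers and a cell rupture control.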